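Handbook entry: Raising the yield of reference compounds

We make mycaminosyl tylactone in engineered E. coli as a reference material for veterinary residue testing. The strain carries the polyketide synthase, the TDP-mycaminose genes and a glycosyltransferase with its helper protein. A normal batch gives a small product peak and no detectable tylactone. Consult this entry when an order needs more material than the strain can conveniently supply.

1. Grow the producer beside a matched strain lacking the sugar genes, in biological triplicate. Adding a sugar pathway can collapse polyketide output, so absent tylactone does not prove that sugar is plentiful.

2. Calibrate each compound separately and check its recovery, because the amino sugar alters ionization and extraction.

3. Calculate R = (glycoside + leftover tylactone) / (tylactone in the control), in molar units. This reveals losses that percent conversion hides. Read 1/R only as approximate headroom.

4. If R is far below one, first inactivate whichever of rmlC, wecDE and vioAB are present. They drain TDP-4-keto-6-deoxy-D-glucose, and removing them can lift titre tenfold or more despite complete conversion. Keep rmlA and rmlB, which supply it.

5. Assay at the usual dilution and at further tenfold and hundredfold dilutions, so that large gains stay in range.

6. Try extra sugar gene copies in the deletion host, and then synthase improvements, since the gains can stack.

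7. Compare each strain with its parent on absolute glycoside titre, and update R. The evidence comes mainly from one desosamine pathway, so mycaminose may respond differently.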